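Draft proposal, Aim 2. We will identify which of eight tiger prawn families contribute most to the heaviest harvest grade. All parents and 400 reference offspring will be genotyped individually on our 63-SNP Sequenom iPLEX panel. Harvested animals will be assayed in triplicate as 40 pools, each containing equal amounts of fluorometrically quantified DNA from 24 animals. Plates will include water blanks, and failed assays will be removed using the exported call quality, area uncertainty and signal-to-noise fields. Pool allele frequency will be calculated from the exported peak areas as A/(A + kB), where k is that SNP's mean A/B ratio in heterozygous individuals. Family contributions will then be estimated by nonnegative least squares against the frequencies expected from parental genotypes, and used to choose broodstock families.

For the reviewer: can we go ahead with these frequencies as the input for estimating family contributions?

The heterozygote correction handles unequal extension and detection of the two alleles, but it assumes that each peak contains signal from its own allele alone. In iPLEX spectra that can fail. Some extension product picks up sodium or potassium and appears about 22 or 38 daltons heavier. Certain allele pairs are separated by about 24 or 40 daltons, so an adduct of the lighter product can be counted in the heavier allele's area. Adducts from other primers or products in the multiplex can do likewise.

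Individual genotype calls usually tolerate this, but pooled frequencies take it at face value. Suppose A contributes a false B signal equal to a tenth of its own area, with otherwise equal responses. Then k is about 0.91, and heterozygotes correctly read 0.50, yet a sample containing only A reads 0.92. Least squares could explain that apparent B allele by crediting families that contributed nothing.

The existing safeguards would not reliably catch it. Fluorometric quantification limits unequal DNA input, and triplicates reduce random error, but a consistent adduct recurs in every replicate. Water blanks contain no allele product to form one, and a contaminated peak can have excellent signal-to-noise. I am confident that the formula leaves this risk open, although I cannot tell whether enough SNPs are affected to reorder the families.

Fortunately, the proposal already generates the necessary calibration data. Homozygotes among the parents and 400 reference offspring show how much signal appears at each SNP when an allele is absent. If it is negligible, the proposed formula stands for that SNP.

I would approve the aim with the frequency calculation revised. Each SNP should be calibrated on all three genotype classes, so that they read zero, one half and one, and dropped if its false signal is large or varies between plates. As a precaution before broodstock are chosen, the applicants should confirm that the full procedure recovers the known family proportions in a few pools of 24 reference offspring.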